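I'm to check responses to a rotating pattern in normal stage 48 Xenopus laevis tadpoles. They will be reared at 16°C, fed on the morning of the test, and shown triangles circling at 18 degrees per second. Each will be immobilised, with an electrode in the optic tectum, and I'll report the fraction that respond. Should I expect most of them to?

A meal just before a moving pattern makes me ask whether a positive needs anything beyond seeing. Signals that depend on a further step go missing whenever that step fails. Infected mosquito cells can look clean by small RNA sequencing, probably because their defences aren't processing the virus.

In a pattern-following test, the further step is swimming. Full tadpoles reportedly often sit still and get counted as blind, which is why I'd withhold food for 24 hours before that assay.

But that error requires a score based on where the animal goes. Mine will be immobilised, and the signal comes straight from the brain's visual centre, so reluctance to swim can't remove anyone from the count. With sound recordings, I expect most to respond. I'll keep the morning feed and record as planned.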